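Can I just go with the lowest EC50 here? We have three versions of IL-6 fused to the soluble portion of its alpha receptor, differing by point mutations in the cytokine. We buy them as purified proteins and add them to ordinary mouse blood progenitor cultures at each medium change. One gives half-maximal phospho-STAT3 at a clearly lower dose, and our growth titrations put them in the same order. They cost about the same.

Picking a weaker version because you saw "cytokine-receptor fusion" would only waste protein. Weak ligands can beat potent ones when the responding cell constantly manufactures its own signaling receptor with the cytokine attached, possibly because tight binding shortens that receptor's life. Your progenitors make no such construct. They meet a finished protein in the medium, exactly as they did in your titrations. So yes, buy the one with the lowest EC50, provided its maximum growth meets your needs, and use the smallest dose that reliably reaches that plateau.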